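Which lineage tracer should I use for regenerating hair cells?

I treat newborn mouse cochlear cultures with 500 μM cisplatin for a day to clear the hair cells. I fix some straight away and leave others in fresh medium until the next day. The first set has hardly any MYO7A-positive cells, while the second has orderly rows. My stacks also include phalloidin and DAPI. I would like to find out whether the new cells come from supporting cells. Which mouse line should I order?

Hold off on the mice, because those are probably the original hair cells. Your treatment can leave nearly all of them in place with barely detectable MYO7A, most likely by suppressing translation. A day in fresh medium restores most of the staining, which looks just like regeneration.

You can check with the stacks you already have. Hide the MYO7A channel and, in matched basal regions, count every actin bundle or cuticular plate that has an intact nucleus beneath it. Use side views so that you do not credit a supporting cell's nucleus to a hair cell. Then compare counts per 100 μm between your two time points and against untreated cultures. If the rows were already full when the drug came off, there was no loss to replace. Rescanning those slides for MYO7A at high gain may also reveal the faint cell bodies.

If you need real hair cell loss, try about 100 μM and confirm the empty positions with phalloidin. Oddly, 500 μM tends to spare hair cells in the short term while killing the supporting cells you hoped to trace.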